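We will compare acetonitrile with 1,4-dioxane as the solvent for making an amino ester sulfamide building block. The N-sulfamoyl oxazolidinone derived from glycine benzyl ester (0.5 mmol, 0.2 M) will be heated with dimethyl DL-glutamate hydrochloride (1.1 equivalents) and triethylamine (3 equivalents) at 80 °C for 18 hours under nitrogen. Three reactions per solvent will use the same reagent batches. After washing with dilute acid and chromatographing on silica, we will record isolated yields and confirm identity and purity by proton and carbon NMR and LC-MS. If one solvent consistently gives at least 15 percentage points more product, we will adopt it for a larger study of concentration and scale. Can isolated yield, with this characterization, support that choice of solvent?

Isolated yield is a fair criterion provided that both solvents give the same compound and that it is recovered and weighed equally well.

The intended reaction displaces oxazolidinone to give the unsymmetrical sulfamide. Three equivalents of triethylamine suffice to free the glutamate amine and leave base in excess. The hydrochloride may dissolve less readily in dioxane, and the free amine may cyclise to pyroglutamate at different rates, but these are real solvent effects that the yield should include. The product could also cyclise with loss of methanol or benzyl alcohol, but that would change its mass and ester signals unmistakably. Racemic glutamate introduces no diastereomers, since glycine has no stereocentre.

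Acetonitrile will be close to boiling at 80 °C, but an ordinary condenser or closed vessel retains it, and the same constraint would apply in the larger study.

Recovery could differ because both solvents mix with water and might carry product into the acid wash. However, each reaction contains only 2.5 mL, and the product is a benzyl-bearing triester with no basic nitrogen, so it should strongly favour the organic phase in a normal extraction. The amines leave in the acid, and the polar oxazolidinone should be removed by washing and silica.

Retained dioxane is the most plausible one-sided weighing error, particularly as its proton signal near 3.7 ppm falls among the methyl esters. With a product mass of about 402 g/mol, the theoretical yield is 201 mg, so 15 percentage points represents 30 mg. That much dioxane would add more than five protons' worth of signal to a six-proton region, which routine integration would expose even if any survived chromatography and drying.

Triplicates with shared reagent batches should show whether a gap this large exceeds handling scatter. Isolated yield with this characterization can support the solvent choice, and the comparison should go ahead as designed.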